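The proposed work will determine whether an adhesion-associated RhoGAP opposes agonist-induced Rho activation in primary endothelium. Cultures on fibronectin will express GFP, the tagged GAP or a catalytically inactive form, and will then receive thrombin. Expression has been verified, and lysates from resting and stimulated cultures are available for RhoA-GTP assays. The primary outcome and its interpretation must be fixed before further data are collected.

The primary outcome will be basal recruitment of dT-2xrGBD, a sensor binding endogenous active Rho, measured by total internal reflection fluorescence microscopy. Lysate assays will be secondary because pooling the entire cell can hide suppression at one membrane.

Each cell contributes F/F0, its background-corrected footprint mean at 2 minutes over its pre-thrombin average. Inhibition requires less recruitment with the GAP than with either control across three or more independent experiments. Preserved bulk activation will not overturn that finding. Existing evidence is slight, so preliminary recordings will guide sample size.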